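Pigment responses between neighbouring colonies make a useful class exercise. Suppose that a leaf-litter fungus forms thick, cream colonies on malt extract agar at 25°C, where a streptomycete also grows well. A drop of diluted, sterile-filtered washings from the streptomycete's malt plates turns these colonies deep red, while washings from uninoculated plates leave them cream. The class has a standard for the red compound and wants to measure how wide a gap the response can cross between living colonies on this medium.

Pour ordinary, uniform malt extract agar and grow both partners directly on it. The medium must allow a visible response, and this one does.

A different choice is needed when dense mycelium barely shows induction, possibly because each cell receives too little signal. In that case, one keeps the fungus sparse on agar without added carbon or nitrogen and feeds each organism from a separate plug. Here, however, thick colonies already turn deep red with diluted, cell-free material made on the same medium. Their density is not hiding the response, and changing the agar would change the distance the class set out to measure.

1. Spot equal fungal inocula at 1, 2, 3 and 4 cm from the streptomycete, using separate plates and at least three replicates per distance. Keep the agar depth and bacterial inoculum constant.
2. Grow each organism alone to reveal any colour it develops independently. Treat additional fungal colonies with active or blank washings as positive and negative controls.
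3. Incubate at 25°C and photograph daily under fixed lighting, with a ruler in view.
4. When red first appears, record the day and the gap between the colony edges. Use the edges because both organisms will have advanced from their inoculation points. Note whether the far side remains cream.
5. Inspect the gap under a microscope for fine or submerged hyphae, and exclude plates on which the partners have already met. The filtered washings independently show that contact is unnecessary.
6. Extract equal areas from the near edge, the far edge and the untreated fungus, and compare them with the pigment standard by chromatography.

Report the widest gap at which replicates consistently redden. If that is the widest gap tested, extend the series. The result describes these organisms on this agar at this temperature, and it does not establish a signalling range in leaf litter.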